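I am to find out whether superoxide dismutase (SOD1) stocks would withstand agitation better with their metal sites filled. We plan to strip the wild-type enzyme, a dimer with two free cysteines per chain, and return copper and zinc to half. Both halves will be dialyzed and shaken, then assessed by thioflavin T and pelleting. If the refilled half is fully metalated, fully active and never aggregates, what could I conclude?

Copper quenching the dye is the obvious objection, but pelleting doesn't depend on fluorescence. What bothers me is that only one half meets a reactive additive, and reagents seldom confine themselves to the group we have in mind. RNA tagged at adenosine's N3 loses mass during gel purification, probably through ring opening, while its tag keeps working.

My enzyme could be similarly functional yet altered. Copper reconstitution can oxidize SOD1 cysteines for good, unnoticed by metal or activity assays, and this probably explains why such protein can resist conditions that aggregate cell-metalated SOD1. I might end up recommending damaged stock.

I could conclude only that this preparation didn't aggregate during the test. To credit binding, I'll need maleimide-PEG labeling to show as many thiols as in unstripped protein, and a second stripping to bring aggregation back. Failing that, I'll compare unstripped with metal-free protein and report the occupancy.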